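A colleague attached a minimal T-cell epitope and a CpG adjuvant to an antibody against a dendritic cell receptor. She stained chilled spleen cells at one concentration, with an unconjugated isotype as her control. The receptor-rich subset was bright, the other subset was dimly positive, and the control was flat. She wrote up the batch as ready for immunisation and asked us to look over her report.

The control carries neither peptide nor CpG, so it cannot reveal binding by either. A chemically coupled minimal epitope can attach to dendritic cells in the cold, whether or not they have the receptor, and phosphorothioate CpG can do so independently. The dim subset may reflect this, and so may part of the bright signal. Treating it as Fc binding or aggregation would leave that cause in place.

She should first make an isotype conjugate with similar loading and compare it with the bare and loaded targeting antibody on both subsets. Each needs titrating over roughly 0.3–120 nM, because coupling can raise the saturating dose nearly tenfold. About 30 nM is a reasonable first guess at a subsaturating conjugate dose.

The decisive experiment is competition. Fifteen minutes before staining, separate tubes should receive 100 µg/ml unlabelled antibody, 15 µM free unbiotinylated epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide. Further tubes should receive combinations, since one route can conceal another. From each subset's median fluorescence, the fraction blocked is (unblocked − blocked)/(unblocked − background). These fractions need not total one. If the epitope binds, free peptide should remove most staining by an isotype carrying peptide alone, but only some of the targeted staining.

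In that event she should switch to a longer peptide or, better, a genetic fusion of the whole antigen. Receptor blockade should then abolish staining, with the matched isotype near background. She must check again after attaching CpG, which can bring off-target binding back.

Finally, she should compare uptake and T-cell priming in vivo with the matched isotype, which can even outperform the targeted construct. Staining does not reliably predict function.

Peptide binding is documented only thinly, for one epitope in one mouse system, so her own competition tubes must settle whether it applies.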